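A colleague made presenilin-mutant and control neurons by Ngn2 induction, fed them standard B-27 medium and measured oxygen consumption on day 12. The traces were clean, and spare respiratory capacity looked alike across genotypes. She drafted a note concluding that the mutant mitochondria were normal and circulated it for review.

Most people would add replicates, but that will not help if the supplement's antioxidants are hiding the deficit. She should repeat with every line in B-27 minus antioxidants from day 5 as the primary condition. She should compare maximal divided by basal respiration, both corrected for nonmitochondrial consumption, on days 12 and 20. Ngn2 alone may need the later date, whereas adding miR-9/9* and miR-124 can expose the loss by day 12. Results differ among labs, so she should check the effect against parallel complete B-27 wells.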